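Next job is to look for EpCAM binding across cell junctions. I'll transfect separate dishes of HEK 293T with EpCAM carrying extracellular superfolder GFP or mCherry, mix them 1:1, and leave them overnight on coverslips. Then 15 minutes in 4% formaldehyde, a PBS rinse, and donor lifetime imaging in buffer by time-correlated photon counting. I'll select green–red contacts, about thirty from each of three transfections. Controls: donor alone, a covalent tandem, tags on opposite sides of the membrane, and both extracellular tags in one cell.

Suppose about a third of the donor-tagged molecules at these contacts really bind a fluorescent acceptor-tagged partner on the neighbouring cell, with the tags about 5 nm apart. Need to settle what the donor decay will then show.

I'll start with the distance. The Förster radius for this pair is a little over 5 nm, so bound donors should transfer roughly half their energy, shortening a lifetime of about 2.5 ns to about 1.2 ns. Dark mCherry doesn't reduce that share, since the third is already defined as having fluorescent partners.

Could fixation hide this? Formaldehyde can shift the donor lifetime slightly, but both proteins stay fluorescent, I'm imaging in buffer, and the donor-only control gets the same treatment. It would have to destroy most of the acceptors to erase the signal, which is unlikely in 15 minutes.

I also wonder about orientation, because these bulky tags barely rotate during emission. A spread of orientations would broaden the short component and lower average transfer to perhaps 40%. Abolishing it would require nearly every pair to be held unfavourably, which is improbable for tethered tags.

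So I expect a clearly faster, roughly biexponential decay at the contacts, with about two thirds of the amplitude near 2.5 ns and one third near 1.2–1.5 ns. The amplitude-weighted mean should be roughly 2.1 ns, an apparent efficiency around 15%, while a single-exponential fit will show a smaller drop of roughly 0.2–0.3 ns. Either should be readily detectable against donor alone.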